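When two methods give the same RNA count, you might think the count is natural. Yet fluorescent beacons that bind an engineered transcript can raise its abundance, probably by stabilising it. Both methods then report the raised level, and only cells without beacons reveal the change.

Similarly, the actin reporter GMA-GFP produces normal-looking images of fly fat cells while altering their migration speed, for unknown reasons. In each case, convincing data come from a system that the observer's own reagent has shifted.

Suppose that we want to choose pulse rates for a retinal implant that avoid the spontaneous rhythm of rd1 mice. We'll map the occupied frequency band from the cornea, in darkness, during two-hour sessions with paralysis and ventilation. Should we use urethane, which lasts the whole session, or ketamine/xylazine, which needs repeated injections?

Read "anaesthetic" for beacon or reporter, and "rhythm" for abundance or speed. Neither a beautiful peak nor agreement between the eyes would show that the drug was harmless to the measurement. Which drug distorts it is an empirical matter, and the limited evidence points to urethane. Through an unknown mechanism, it confines the peak to a band about 1 Hz wide near 7-8 Hz. We might wrongly declare 12 Hz free.

Choose ketamine/xylazine. Even under paralysis, its peak is about 5 Hz wide and lies at 10-15 Hz, matching the frequency in isolated retina. Give 87.5 and 10 mg/kg intraperitoneally, then 10% ketamine supplements, beginning within the hour on a schedule established without paralysis. Monitor heart rate continuously, and keep the pulse rates adjustable, since the awake band remains unconfirmed.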